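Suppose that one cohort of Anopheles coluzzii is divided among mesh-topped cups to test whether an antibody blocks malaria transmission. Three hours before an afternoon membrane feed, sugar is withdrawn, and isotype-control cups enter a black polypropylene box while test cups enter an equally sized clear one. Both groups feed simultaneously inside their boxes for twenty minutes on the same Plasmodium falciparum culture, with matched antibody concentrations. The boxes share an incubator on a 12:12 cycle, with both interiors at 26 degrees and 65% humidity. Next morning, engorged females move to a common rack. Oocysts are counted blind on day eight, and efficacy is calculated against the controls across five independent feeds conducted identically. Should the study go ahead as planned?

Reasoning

The box color follows the treatment exactly, so anything the boxes do to the mosquitoes will be credited to the antibody. Temperature would be my first suspect, since black plastic absorbs light and early parasite development is sensitive to heat. But both interiors are at 26 degrees and 65% humidity, so I can set that aside. The shared culture, cohort and antibody concentration also remove the obvious differences in starting material.

Light remains unequal. In the afternoon the incubator is presumably lit, so controls spend three hours in near darkness and feed there, while test mosquitoes stay illuminated. Anopheles coluzzii is a night biter, and light suppresses its feeding. The controls may therefore feed more readily and take larger meals. They also experience an early dusk, which could alter rhythms in digestion and immunity, although I am less sure of the size or direction of that effect.

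Does keeping only engorged females solve this? It removes those that refused, but visibly fed females still vary in meal volume, and sorting the next morning makes that harder to judge. If test females took 20% less blood, they would ingest about 20% fewer gametocytes. With oocyst numbers roughly proportional to intake, a useless antibody would appear 20% effective, and one that truly blocked 50% would appear to block 60%. If few females fed in the light, those retained could also be an unrepresentative subset.

Blind counting cannot correct a difference already present in the midguts. Nor can five identical feeds, because each repeats the same bias, and their agreement would only make it look more convincing.

The study should not proceed in this form. I am certain that lighting is confounded with treatment, and I think inflated efficacy is a real risk, though its size is uncertain. Put both groups in identical opaque boxes, with cups randomly allocated so that each box holds both treatments, and the rest of the protocol can stay.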